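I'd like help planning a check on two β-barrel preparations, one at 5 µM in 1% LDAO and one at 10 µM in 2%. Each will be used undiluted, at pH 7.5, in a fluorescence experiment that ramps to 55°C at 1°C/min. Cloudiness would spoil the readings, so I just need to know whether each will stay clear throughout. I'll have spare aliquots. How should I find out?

Two samples with one ratio and different strengths would be awkward if you were ranking the proteins in them. The effects of detergent and protein needn't balance, and the stronger mixture may well aggregate later, perhaps through protection by additional micelles. That could pass for a sturdier protein.

But you are asking how each mixture behaves exactly as it will be used. Whatever protection the 2% sample enjoys in the check, it will also enjoy in the experiment, so it can't mislead you.

Take an undiluted aliquot of each through the intended ramp, reading absorbance at 340 nm against its own detergent blank. If the trace stays at baseline through 55°C, go ahead with that preparation.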